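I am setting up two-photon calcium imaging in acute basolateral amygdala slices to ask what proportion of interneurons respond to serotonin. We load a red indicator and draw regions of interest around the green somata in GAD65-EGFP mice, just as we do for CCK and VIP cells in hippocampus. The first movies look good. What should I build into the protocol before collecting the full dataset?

Identify every imaged cell by something besides EGFP. Take a reference stack, fix the slice, stain for CaMKII and inhibitory markers, and match the somata to your movies. Unlike in hippocampus, perhaps a third of this line's green cells here are principal neurons, so your response rate would blend both classes.

Because that figure is weakly established, also measure the CaMKII-positive share of green cells in sections from several mice. Meanwhile, image about 1.5 times as many cells as you need, and report principal and unresolved cells apart from verified interneurons.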